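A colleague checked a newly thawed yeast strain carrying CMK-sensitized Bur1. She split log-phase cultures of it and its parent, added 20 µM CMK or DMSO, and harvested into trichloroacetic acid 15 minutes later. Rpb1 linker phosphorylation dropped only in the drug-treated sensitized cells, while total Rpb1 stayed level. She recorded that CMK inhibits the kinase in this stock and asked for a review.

Her conclusion stands. Liquid cultures can mislead when measurements extend to about one cell cycle or beyond, as kinase activity returns. That is why growth sensitivity is better tested with dilute spots on 10 µM CMK agar, and why long liquid treatments may need doses every 20–30 minutes. She stopped the cells at 15 minutes, ahead of that recovery, and her controls support a specific effect. She can file the result as written. Persistence varies in different labs' hands, so she should check later time points if she ever extends the treatment.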